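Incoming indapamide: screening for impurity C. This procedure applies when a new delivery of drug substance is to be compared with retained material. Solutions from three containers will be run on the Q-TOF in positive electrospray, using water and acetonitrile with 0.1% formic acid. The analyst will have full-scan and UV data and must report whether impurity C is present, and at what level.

1. Extract m/z 147.0917 and 149.1073 separately, initially at ±0.003 Da. Impurity C may give mainly the lighter ion, so searching only for its calculated [M+H]⁺ can pass a contaminated delivery.

2. Inject freshly dissolved standard in full scan at low collision energy. Overlay both traces on the UV chromatogram to see which belongs to the main peak.

3. Where both follow that peak, try 147.0917 first, then retain the ion with the better reproducible signal-to-noise in spiked drug solution. Where 147.0917 is absent or elutes elsewhere, choose 149.1073. Where only 147.0917 appears, adopt it after verifying the standard by NMR or against a new lot, because the material might have oxidised.

4. Confirm that the ion ratio holds across concentrations and run order, since a shifting ratio would bias the amounts.

5. Inject the aminoindole degradant, 2-methylindol-1-amine, if available, and confirm separation. It also gives 147.0917, so mass cannot tell the two apart.

6. For each container, quantify as impurity C only the peak at the standard's retention time.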